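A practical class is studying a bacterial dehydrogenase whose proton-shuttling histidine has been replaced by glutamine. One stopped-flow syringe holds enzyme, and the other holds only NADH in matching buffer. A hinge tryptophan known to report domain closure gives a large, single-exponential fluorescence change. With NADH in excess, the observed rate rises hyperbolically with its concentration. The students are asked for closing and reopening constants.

**1. When can a mutation like this make closure look slower than it is?**

It can happen when a trapping ligand captures the closed enzyme and then has to lose a proton. That first-order step cannot be accelerated by more trap, and it may become limiting in the mutant. One would then compare chemically different traps by fluorescence and rely on the fastest.

**2. Does that concern apply to the class's traces?**

No, because the enzyme meets only NADH. There is no trap to deprotonate, and the tryptophan reports the movement directly. The ordinary scheme of binding followed by closure is appropriate.

**3. How should the students extract the constants?**

Assuming that initial binding equilibrates rapidly, they should fit:

k_obs = k_open + k_close[NADH]/(K₁ + [NADH])

K₁ is the open complex's dissociation constant. The intercept estimates reopening, and the plateau minus the intercept estimates closing. If the intercept is indistinguishable from zero, they should give an upper bound for reopening. Otherwise, K₁·k_open/(k_open + k_close) should match the dissociation constant from an equilibrium titration.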